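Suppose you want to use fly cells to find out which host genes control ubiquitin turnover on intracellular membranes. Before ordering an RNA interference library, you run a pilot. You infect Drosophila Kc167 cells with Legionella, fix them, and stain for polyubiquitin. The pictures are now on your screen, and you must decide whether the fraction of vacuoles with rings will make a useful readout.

You see a ring only when it outshines the cytosol, and your antibody stains both. Counts can therefore miss real recruitment. Intact mouse marrow-derived macrophages and U937 cells usually work, giving around 55–80% positive wild-type vacuoles, although labs differ over masking in U937. For Kc167, masking is unconfirmed, so test it yourselves. Begin with intact cells, comparing wild type with dotA, which cannot deliver effectors. If the difference is obvious, count away. If glowing cytosol drowns the positive control, gently break the cells, spin the postnuclear supernatant onto coverslips, and stain those freed vacuoles.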